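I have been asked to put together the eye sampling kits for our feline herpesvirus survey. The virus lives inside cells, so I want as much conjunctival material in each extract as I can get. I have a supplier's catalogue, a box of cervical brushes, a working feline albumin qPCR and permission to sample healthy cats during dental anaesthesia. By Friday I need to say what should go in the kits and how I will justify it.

My instinct is to pick whatever scrapes hardest, but what do I actually need? I need DNA in the eluate, which takes contact, detachment, retention and release. Roughness mostly buys me the second. For healthy cat conjunctiva, a small flocked swab should give me about five times what a cervical brush does. Keeping the patient still won't rescue the brush, since the gap holds in anaesthetised animals.

So I will propose the swab and verify it, because that advantage rests on few device models and a single extraction method. Every cat gets both, with a coin toss assigning eyes. I will leave out infected cats, and also those with inflamed eyes, whose inflammatory cells would inflate host DNA. Assuming an SD of two cycles for the differences, detecting one cycle at 80% power takes 8 × 2² + 2 = 34 cats, plus spares.

I will run albumin duplicates with standards, take brush minus swab Ct per cat, check normality and use a paired t-test. My fold gain is (1 + efficiency)^(mean difference). Herpesvirus sensitivity remains a separate question.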